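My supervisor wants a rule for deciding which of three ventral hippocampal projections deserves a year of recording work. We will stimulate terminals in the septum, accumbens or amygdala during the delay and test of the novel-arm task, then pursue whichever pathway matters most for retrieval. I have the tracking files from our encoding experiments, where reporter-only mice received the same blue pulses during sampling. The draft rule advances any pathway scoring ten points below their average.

First I must measure how reporter-only mice behave with light during the delay and test. That timing alone can take them to about 50%, even if sampling light left them near 65%. All three pathways could pass the draft rule without any opsin effect, and we would spend a year following an artefact.

Until measured, my working baseline is 50–55%. The evidence is narrow and visual distraction is only the suspected explanation, so I will pilot tethered controls in three groups: unlit, lit during sampling, and lit on the screening schedule. Covered implants and prior flash habituation may help.

If the screening schedule preserves clear preference, I will set D = f × (its mean − 50), with f the fraction we expect to lose. About 16 × SD²/D² mice per group gives 80% power for one two-sided comparison at 5%.

My revised rule advances a pathway only when concurrent controls beat chance and its opsin group falls reliably below them. If everyone sits at chance, no pathway is selected or excluded, and I will suggest screening with rewarded alternation, accepting its different demands.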